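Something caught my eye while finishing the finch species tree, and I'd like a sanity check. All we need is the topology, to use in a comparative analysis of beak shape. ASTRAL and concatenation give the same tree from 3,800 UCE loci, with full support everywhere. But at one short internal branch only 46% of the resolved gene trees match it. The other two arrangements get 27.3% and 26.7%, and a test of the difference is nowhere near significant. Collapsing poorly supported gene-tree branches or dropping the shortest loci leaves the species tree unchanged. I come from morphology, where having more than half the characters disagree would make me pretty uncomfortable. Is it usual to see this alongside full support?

Yes, this is entirely usual, and you can go ahead with your tree. On a short branch, ancestral lineages often fail to coalesce before the next older split, so genes can have different histories. This incomplete lineage sorting predicts one commonest arrangement and two equally frequent alternatives, just as you see. Your 46% corresponds to about 0.2 coalescent units, or somewhat more given that error in UCE gene trees adds disagreement. Gene flow would typically make one alternative commoner than the other.

Support and concordance measure different things. Concordance is the share of loci agreeing, while support is the confidence that the leading arrangement really leads. The baseline with no signal is 33%, so 46% against 27% across thousands of loci is decisive. Agreement between methods and stability under filtering add to that.

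Report the three frequencies beside the support value, with a sentence saying that they are consistent with incomplete lineage sorting.

If your comparative method needs branch lengths, avoid ASTRAL's coalescent units. Fix this topology, estimate lengths from the concatenated alignment, and make the tree ultrametric with something like treePL or chronos in ape before fitting your beak shape models.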